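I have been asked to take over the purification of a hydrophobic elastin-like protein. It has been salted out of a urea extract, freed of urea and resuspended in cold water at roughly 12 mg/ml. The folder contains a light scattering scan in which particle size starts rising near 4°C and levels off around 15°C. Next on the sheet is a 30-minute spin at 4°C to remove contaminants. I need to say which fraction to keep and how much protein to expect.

First I will cut that spin to 2 minutes, and I will keep the supernatant. At 4°C this protein has only begun to aggregate, so most should stay up. Longer spins lose more, probably because more early aggregates sediment and the sample may warm. I can provisionally expect about four fifths back from a brief spin, against two thirds from half an hour.

Those estimates rest on a single construct, so I need my own. I will spin aliquots at 17,000 g for 2, 5, 10, 20 and 30 minutes, take their temperatures, and run both fractions on a gel. After correcting band intensities for dilution and volume, loss is the target protein in the pellet divided by that in both fractions. The shortest spin that clears contaminants wins, and my forecast is input × (1 − loss).

Putting urea back is tempting, but at 4 M it can push the transition beyond practical warming temperatures. I need that transition to collect the protein afterward.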